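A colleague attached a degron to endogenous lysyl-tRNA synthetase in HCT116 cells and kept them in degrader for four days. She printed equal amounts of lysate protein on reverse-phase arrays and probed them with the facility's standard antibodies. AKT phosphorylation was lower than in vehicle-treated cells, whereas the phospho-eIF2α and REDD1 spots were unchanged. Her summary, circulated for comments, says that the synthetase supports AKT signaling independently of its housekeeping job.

The array cannot establish that independence. Prolonged synthetase loss can remove well over half of protein synthesis without moving either marker. One covers a single inhibitory route, the other depends on degradation as well as production, and printing equal protein conceals proteome-wide losses. Evidence for this failure is limited and does not predict the deficit in her cells.

She should pulse day-four cultures with [³⁵S]methionine/cysteine for two hours in replete medium, including background wells pretreated for 30 minutes with 100 µM cycloheximide. After normalizing acid-precipitable counts to cell number, she can calculate remaining synthesis as (degrader − background)/(vehicle − background).

Any deficit calls for four days of cycloheximide at doses giving slightly more and slightly less inhibition, with fresh drug and medium each day. Lactimidomycin provides an independent check. She should then compare both total AKT and its phosphorylated fraction. If the inhibitors reproduce the change, reduced translation may suffice. If they fail, a separate function and selective loss of a regulator both remain candidates.

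For now, her summary should state that the markers were unchanged and synthesis was not measured.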